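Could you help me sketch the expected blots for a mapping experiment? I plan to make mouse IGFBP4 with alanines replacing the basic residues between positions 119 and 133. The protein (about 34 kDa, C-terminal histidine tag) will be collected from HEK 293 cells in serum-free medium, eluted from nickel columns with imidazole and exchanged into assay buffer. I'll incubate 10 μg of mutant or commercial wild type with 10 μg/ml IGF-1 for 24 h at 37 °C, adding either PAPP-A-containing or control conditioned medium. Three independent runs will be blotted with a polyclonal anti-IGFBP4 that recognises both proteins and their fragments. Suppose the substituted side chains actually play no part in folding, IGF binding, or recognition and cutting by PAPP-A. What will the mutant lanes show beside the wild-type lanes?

The mutant differs from your commercial protein in its history as well as its sequence, so I would first ask whether its preparation could make it look resistant. PAPP-A is a zinc enzyme, and enough imidazole or leached nickel could inhibit it. However, a thorough buffer exchange takes imidazole to roughly a millimolar or less and removes free nickel, leaving little prospect of blocking a 24-hour digest. The tag is also an unlikely obstacle, since it lies about a hundred residues from the cleavage site near Met135 and Lys136.

The other question is whether there is enough IGF-1, which promotes cutting by binding the substrate. You have about 1.3 μM, against roughly 3 to 6 μM IGFBP4 if your volume is 50 to 100 μl. But cleavage releases IGF-1 to bind another molecule, and any shortfall would slow both proteins equally.

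On your supposition, then, draw the mutant being cleaved just like the wild type in all three runs. With control medium, each shows a strong intact band, at about 34 kDa for the mutant. With PAPP-A medium, that band fades or disappears to a similar extent for both, and fragments appear at roughly 14 to 22 kDa, as two bands or one poorly resolved band. The mutant bands may be slightly offset because of the tag on the C-terminal fragment, the alanines in the N-terminal fragment and any difference in glycosylation, but there should be no protected full-length band peculiar to the mutant.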